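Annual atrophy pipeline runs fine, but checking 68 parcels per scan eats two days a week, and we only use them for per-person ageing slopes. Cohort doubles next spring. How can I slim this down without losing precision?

Stop checking every parcel and review only flagged scans. For slopes, the errors that matter most are those that differ between a person's visits, and those are easy to screen automatically.

Flag scans with a poor Euler number before topology correction, an unusual jump in mean thickness, or several parcels far from that person's trajectory. Start at about three robust standard deviations and tune towards reviewing 10 to 15% of scans. With only two visits, compare annualised change against the cohort. Inspect each person's template once, and give first and last visits priority because they influence slopes most. Use a fixed snapshot montage to decide whether to pass, rerun or exclude, and exclude only for visible faults so that you keep real decliners.

Before switching, run this on data you've already checked, using unedited outputs, and compare slopes and their standard errors with your fully reviewed results. If precision holds, adopt it and keep auditing a random 5% of passes. If it slips, add routine checks where the misses cluster, often entorhinal, temporal pole and orbitofrontal cortex.

Collapsing to lobes or a global mean saves more if nobody needs regional slopes. In healthy adults, expect mean thickness slopes to be about as reliable as a typical parcel's, or slightly more so, since averaging shrinks true differences between people along with the error. Test that by comparing the ratio of true slope variance to error variance, as smaller standard errors alone will flatter the mean.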